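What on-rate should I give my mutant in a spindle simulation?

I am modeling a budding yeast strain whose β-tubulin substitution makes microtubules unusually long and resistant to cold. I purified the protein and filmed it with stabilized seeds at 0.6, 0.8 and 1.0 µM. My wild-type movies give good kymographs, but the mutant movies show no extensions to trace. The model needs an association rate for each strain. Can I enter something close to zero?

Best answer: No. That phenotype suggests eager assembly, so your mutant may be polymerizing away from the seeds. First dilute it stepwise to well below where wild type stops growing. Wherever seeds elongate, measure several concentrations and fit rate against concentration. The slope gives your apparent on-rate, comparable with wild type's even if the ranges never overlap.

If every dilution fails, compare a 1:1 mutant and wild-type mixture against pure wild type at equal totals, verifying that the wild-type half cannot grow alone. This lightly tested fallback gives parameters for the mixture only.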